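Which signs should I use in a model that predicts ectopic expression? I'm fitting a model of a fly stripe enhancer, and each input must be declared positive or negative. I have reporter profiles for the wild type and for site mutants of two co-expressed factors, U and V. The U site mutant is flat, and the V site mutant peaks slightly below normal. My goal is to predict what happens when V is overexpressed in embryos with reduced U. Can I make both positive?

Your data don't determine either sign, and the prediction could come out backward. With two positive inputs, extra V compensates for low U. But if U works by preventing V from repressing, extra V with low U should shut the stripe down. Both models can approximate your profiles, and a small dip may depend on the enhancer fragment.

Get a reporter lacking both sets of sites. Have all four lines stained together and normalized to a co-stained reference, then compute these differences in peak height:

d1 = V mutant − wild type

d2 = double mutant − U mutant

When d2 is clearly positive and d1 is roughly zero or slightly negative, make V a repressor whose effect U suppresses, allowing that U may also activate. When both are positive, use an ordinary activator and repressor. Without rescue, a positive U is reasonable, though it could be countering an unmodeled repressor.

Any suppression term is only descriptive, because rescue reveals no mechanism and doesn't prove that U protein is responsible. Until the double exists, run both models and report the prediction as undetermined.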